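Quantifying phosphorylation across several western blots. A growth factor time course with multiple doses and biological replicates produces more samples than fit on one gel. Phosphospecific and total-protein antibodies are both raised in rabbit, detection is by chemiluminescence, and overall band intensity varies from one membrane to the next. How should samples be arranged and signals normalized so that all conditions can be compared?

Run a common reference lysate on every gel, and express each sample relative to the reference on its own membrane. Make it by pooling stimulated samples, and freeze enough single-use aliquots for the whole study. Unstimulated lysate is a poor reference because dividing by a faint band magnifies noise.

- Keep each biological replicate on one gel if possible, using 26-well midi gels if needed. If it must be split, keep each time course together and change which doses share a gel between replicates. Load the reference in two separated lanes.
- Run a twofold dilution series first to find the linear range for both antibodies. About 10 to 20 µg per lane is a reasonable start. Use a digital imager and reject saturated exposures.
- Since both antibodies are rabbit, run duplicate gels from the same denatured samples, one for each antibody. Stain both membranes for total protein before blocking, and process them in parallel.
- Subtract background, divide each band by its lane's total-protein stain, and then divide by the mean of the reference lanes treated the same way. Finally, divide the normalized phospho value by the normalized total value.

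The result is relative phosphorylation, comparable across blots, rather than the fraction of protein phosphorylated. Analyze log-transformed ratios with dose and time as factors and biological replicate as a block. If the two reference lanes differ by more than about 20%, check for uneven transfer or substrate coverage.

When sample is scarce, probe for phospho first, then strip and reprobe for total. Confirm stripping with secondary antibody and substrate alone, because leftover signal falls on exactly the same band. If this will become a routine assay, a mouse total-protein antibody and two-color fluorescence will give both measurements from one lane and halve the number of gels.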